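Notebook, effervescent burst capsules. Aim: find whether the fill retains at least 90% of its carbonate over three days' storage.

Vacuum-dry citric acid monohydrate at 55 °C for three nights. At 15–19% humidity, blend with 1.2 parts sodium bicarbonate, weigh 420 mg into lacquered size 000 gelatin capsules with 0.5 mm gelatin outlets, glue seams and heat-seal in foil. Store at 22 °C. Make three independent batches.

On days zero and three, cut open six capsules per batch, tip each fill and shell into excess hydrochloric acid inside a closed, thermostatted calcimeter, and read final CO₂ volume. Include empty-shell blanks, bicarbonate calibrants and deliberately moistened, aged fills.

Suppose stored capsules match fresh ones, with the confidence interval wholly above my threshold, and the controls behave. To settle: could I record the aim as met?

A calcimeter normally receives a stable carbonate sample that releases gas only when we add acid. This fill carries its own acid, so we should check whether that upsets the accounting. Any reaction during storage releases carbon dioxide, which escapes when we open the foil and capsule. The sodium citrate left behind yields no more. Inside the closed instrument, surviving bicarbonate gives the same amount of gas whichever acid reaches it first, so final volume measures what remains.

Roughly, 420 mg of fill contains 229 mg of bicarbonate, giving 2.7 millimoles or 66 mL of gas. A tenth of that is about 6.6 mL, which should be easy to resolve. Some carbon dioxide stays dissolved, but the bicarbonate calibrants experience the same loss at the same temperature. Empty-shell blanks cover any contribution from the capsule, and including the shell recovers powder stuck to it.

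Water is the obvious threat to storage. The monohydrate might be incompletely dried, and gelatin holds moisture that the foil would trap beside the fill. Because the reaction produces more water, it could accelerate once started. However, these are ways for the capsules to fail, and each would appear as a lower gas yield. The moistened, aged fills show that we can detect that loss. Conversion of bicarbonate to sodium carbonate is negligible at 22 °C and would also lower the yield.

Could fresh and stored capsules match because both had already reacted? Substantial loss during dry blending is unlikely, and would show against the yield expected from the weighed fill and calibrants. Caking or softened outlets might change how the capsules burst, but the stated aim concerns only carbonate retention.

With the interval wholly above the threshold and the controls behaving, I am confident that the risk of a false pass is small. We can go ahead as planned and record the aim as met: the fill retained at least 90% of its carbonate over three days, foil-sealed at 22 °C.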